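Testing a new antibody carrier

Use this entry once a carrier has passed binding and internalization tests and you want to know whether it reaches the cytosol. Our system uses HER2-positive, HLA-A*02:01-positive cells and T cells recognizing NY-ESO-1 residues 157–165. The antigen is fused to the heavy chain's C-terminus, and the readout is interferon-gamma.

1. Continue the native sequence past residue 165, aiming for at least 13 extra residues. A fusion ending at the epitope can load surface HLA directly and greatly overstate delivery. Controls only reveal this background, whereas the tail removes it.
2. Begin the insert near residue 142, because an epitope joined directly to the linker may not be presented.
3. Make versions ending at 172, 178, and 180. Tails under seven residues may be processed poorly, and the best length needs checking because this guidance derives from one other epitope.
4. Treat cells with 0.2–1 µM fusion for 3 hours at 4 °C or 18 hours at 37 °C. Choose the strongest version that is negative in the cold, where uptake stops.
5. Confirm background responses with an escape-deficient carrier and with HLA-matched HER2-negative cells, since delivery requires both escape and receptor.
6. Verify cytosolic processing. TAP knockout should substantially lower activation. Blocking the proteasome, ERAP1, or ER-to-Golgi transport should nearly abolish it while sparing pulsed minimal peptide. Partial inhibition suggests mixed routes. Keep measuring interferon-gamma, because drug toxicity confounds lysis.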